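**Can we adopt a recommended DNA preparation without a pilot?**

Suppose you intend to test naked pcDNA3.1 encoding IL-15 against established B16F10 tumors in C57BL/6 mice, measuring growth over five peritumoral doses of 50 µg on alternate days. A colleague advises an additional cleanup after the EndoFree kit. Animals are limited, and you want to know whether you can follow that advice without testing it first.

Yes, provided the cleanup is three rounds of Triton X-114 extraction. In this model, empty pcDNA3.1 taken directly from the kit holds back tumor growth even when endotoxin measures under 0.1 EU/ml, whereas extracted vector has minimal activity. You need no pilot to adopt the procedure.

You do still need empty vector in the experiment itself, because a construct can beat saline without beating its own backbone. Extract both plasmids the same way, give equal doses, and judge IL-15 against the empty-vector growth curve.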